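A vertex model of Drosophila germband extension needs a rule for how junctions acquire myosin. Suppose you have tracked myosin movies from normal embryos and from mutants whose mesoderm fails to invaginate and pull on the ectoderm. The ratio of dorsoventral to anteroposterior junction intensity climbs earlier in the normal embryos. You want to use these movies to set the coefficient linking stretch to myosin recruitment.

Fit the coefficient to polarity strength measured independently of direction. A pull can turn already bright junctions towards the dorsoventral axis and raise the ratio, so fitting the ratio could build nonexistent feedback into the model.

1. Synchronise movies to extension onset, using matched reporter dosage and imaging.
2. For every cell and frame, fit mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis.
3. Calculate A = √(a² + b²) **before averaging cells**. Otherwise, differently oriented cells cancel. Estimate the noise floor by shuffling intensities within cells.
4. Constrain the coefficient with A and dA/dt, treating embryos as replicates and checking mean junctional density too.
5. Constrain the mechanics separately with the misalignment |δ|, where δ = ½·atan2(−b, −a).

If the genotypes differ only in alignment, begin with a model without feedback, then explore the coefficient's confidence interval. Evidence on recruitment by stretch is limited and varies between laboratories, so check whether rotation alone reproduces your measured ratios.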